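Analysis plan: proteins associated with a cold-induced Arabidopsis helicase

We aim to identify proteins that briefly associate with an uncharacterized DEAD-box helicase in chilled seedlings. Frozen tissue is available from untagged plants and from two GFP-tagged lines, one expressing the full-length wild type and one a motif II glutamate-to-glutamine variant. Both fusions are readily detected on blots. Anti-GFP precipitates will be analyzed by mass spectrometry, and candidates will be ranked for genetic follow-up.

A ranking built on the variant alone could omit real partners. This substitution traps Vasa complexes, but it can weaken protein binding in another helicase even while RNA stays clamped. Our primary bait will therefore be wild type, which we will try to stall at extraction by chelating the magnesium needed for ATP hydrolysis.

Tissue will be extracted in 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, without added magnesium or ATP. One hour of binding at 4°C to reductant-tolerant beads will be followed by three washes in that buffer.

Because support for chelation is limited and comes from insect cells, a silver-stained pilot will compare EDTA, 5 mM magnesium acetate in its place, and magnesium plus AMP-PNP. We will assess bands absent from untagged plants, relative to recovered bait.

Nucleotide recruits some partners and displaces others, so samples with and without it will both enter the ranking. The variant will be included only if it outperforms wild type. Leading candidates will require reciprocal immunoprecipitation and pull-downs with purified helicase.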